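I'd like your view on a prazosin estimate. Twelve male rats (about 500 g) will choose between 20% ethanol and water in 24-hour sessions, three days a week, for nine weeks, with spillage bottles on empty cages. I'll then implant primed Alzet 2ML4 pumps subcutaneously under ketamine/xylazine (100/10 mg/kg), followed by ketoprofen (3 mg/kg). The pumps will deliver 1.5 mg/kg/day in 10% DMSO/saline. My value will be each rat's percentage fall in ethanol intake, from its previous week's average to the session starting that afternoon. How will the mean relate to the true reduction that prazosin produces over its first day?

I'm comparing an undisturbed rat last week with the same rat a few hours after surgery, so I need to ask what it would drink if the pump held no prazosin. Ketamine/xylazine at this dose leaves rats subdued for hours, and feeding and drinking commonly stay depressed into the first night. There is also a fresh wound and a bulky pump. Ketoprofen eases pain but won't remove those effects, and spillage bottles can't detect them. The DMSO, at about 6 microlitres a day, worries me very little.

Could the surgical effect be small enough to ignore? I doubt it. My rough expectation is a fall of tens of percent, at least comparable to what prazosin might do while its levels are still rising. For illustration, if surgery cuts intake by 40% and prazosin removes 20% of the remainder, I'd record 52% for a true effect of 20%.

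I also notice that 0.75 mg in about 60 microlitres a day requires 12.5 mg/mL, well above prazosin hydrochloride's solubility in saline. I wouldn't assume 10% DMSO holds that in solution. Precipitation would reduce delivery, leaving even more of the fall attributable to surgery.

So I expect the mean to overestimate prazosin's first-day reduction, probably substantially, and it could show a large fall with no drug effect at all. I'd confirm solubility at 37°C, then randomise rats to prazosin or vehicle pumps with identical surgery and compare their changes, recording water intake too. Better still, I'd delay drug onset with a vehicle-filled catheter until drinking has recovered.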